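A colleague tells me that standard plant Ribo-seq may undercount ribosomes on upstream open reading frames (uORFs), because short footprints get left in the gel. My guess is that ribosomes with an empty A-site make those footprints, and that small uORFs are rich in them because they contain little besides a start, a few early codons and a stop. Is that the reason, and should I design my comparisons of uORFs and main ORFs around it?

Design for the short footprints, which exist whether or not your explanation holds. In Arabidopsis and maize they measure about 21–25 nt, and a 27–36 nt slice removes them. An empty A-site is their likely source.

Your idea about uORF composition is plausible but has yet to be confirmed. Short reads can be enriched near starts, and they predominate in Arabidopsis leaders in at least one group's hands. Some leader fragments, though, could be protected by other proteins or folded RNA. The undercount itself is probable and may be slight. Labs also disagree on how common short footprints are, with most finding them a minority.

Purify about 20–38 nt for two or three replicates, and distinguish the classes by plotting both read ends at stop codons. Accept only in-frame reads inside each ORF, including its start and stop, with identical rules for both classes. From raw counts, compare uORF-to-main-ORF ratios using every footprint size against those using 27–36 nt.

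If they agree, quote the ratio with its size range. If a repeatable gap changes your interpretation, continue cutting wide and show the classes separately and together.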